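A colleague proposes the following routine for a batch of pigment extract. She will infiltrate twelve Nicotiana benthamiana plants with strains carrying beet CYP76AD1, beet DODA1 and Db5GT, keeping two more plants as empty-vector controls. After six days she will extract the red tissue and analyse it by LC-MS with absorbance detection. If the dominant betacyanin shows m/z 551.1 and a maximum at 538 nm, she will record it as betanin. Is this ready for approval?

The plan is sound. Naming betanin from those readings goes wrong when the two beet genes are expressed in these leaves without an added glucosyltransferase. The little betacyanin that forms then is mainly gomphrenin I, an isomer with the same mass and absorbance maximum, and it has to be identified by retention time against both standards.

Her mix, however, contains Db5GT, the betanidin 5-O-glucosyltransferase. With that complete pathway, betanin is the main betacyanin in N. benthamiana leaves and usually the only one. Her reading is the right one, and the work can proceed in the ordinary way.

1. Grow the three Agrobacterium strains and prepare them in infiltration buffer. Cultures diluted to OD600 0.2 are suitable for 35S-driven genes.
2. Combine the strains, infiltrate the twelve plants and mark the treated areas. Give the two controls the empty-vector strain at the same total density.
3. Harvest the marked tissue on day six. Extract all samples alike, keep them cold and away from strong light, and spin out the debris before injection.
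4. Run the extracts on a reversed-phase column. A suitable method uses RP18 at 0.6 ml/min, with 2–22% acetonitrile in 0.1% formic acid over 20 minutes.
5. Locate the dominant peak in the 538 nm trace. Check its absorbance maximum, confirm [M+H]+ at m/z 551.1, and make sure that it is absent from the controls.
6. Record that peak as betanin, and list all three genes on the batch sheet so that the basis for the name is clear.

I approve the plan as written, and she can start when the plants are ready.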